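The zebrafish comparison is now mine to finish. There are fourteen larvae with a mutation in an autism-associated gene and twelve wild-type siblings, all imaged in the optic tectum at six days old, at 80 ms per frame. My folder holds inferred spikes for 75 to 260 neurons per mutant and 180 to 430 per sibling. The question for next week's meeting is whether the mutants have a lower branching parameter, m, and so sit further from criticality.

Those cell counts need attention first. I would normally give multistep regression every neuron, but its tolerance of subsampling assumes that spikes go missing at random. I have the same cells throughout, with their spikes lumped into long frames. That pairing can push m down, badly below about 100 cells, so my mutants could give the expected answer for the wrong reason.

I will start by summing spikes into A(t), finding the slope r_k of A(t+k) on A(t), and fitting b·m^k. All fish get the same lags, extending over several times τ = −80 ms/ln(m).

To catch drift, I will also fit a line and an exponential plus offset. A fish goes if the line beats the plain exponential, the offset cuts the squared residual by more than half, or the two τ values differ by over twice the smaller. An obvious decay stays even if its mean slope is not significantly positive.

Then comes the part that matters most. For each fish I will draw many random sets of 25, 50, 75, 125, 175 and 250 cells, as available, and plot m against size. The danger threshold comes from a single model, so I need my own curves. If they are flat everywhere, I can skip matching.

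Otherwise, with genotypes hidden, I will choose one size on the plateau, probably 125 or more, and list by genotype the fish that fall short. Cutting everyone to 75 is tempting, but the bias depends on the true m too, so it need not cancel. Each remaining fish gets its average over repeated draws, which I will call a probable lower bound.

Our frame intervals agree, so I do not need m_ref = m^(Δt_ref/Δt). Finally, since matching is a reasoned but untested safeguard, I will retry other sizes, including 75 to bring everyone back, and make sure that shuffling frames leaves slopes near zero.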